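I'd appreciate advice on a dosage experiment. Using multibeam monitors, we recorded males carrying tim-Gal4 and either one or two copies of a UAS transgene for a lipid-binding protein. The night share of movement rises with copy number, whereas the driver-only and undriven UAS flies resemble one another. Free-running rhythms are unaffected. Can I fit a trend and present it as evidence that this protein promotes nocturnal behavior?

A trend alone could credit your protein with an effect of expression burden, which also rises with dose. Unrelated proteins driven by tim-Gal4 can change the day/night balance while leaving period and rhythm strength normal, and undriven flies cannot expose that.

Build matching one-copy and two-copy series for lacZ and luciferase, then record everything together, parents included. Calculate (day − night)/(day + night) from each fly's mean movement. At each dose, test your protein against both reporters and its parents, and require consistent differences before assigning a function. How the artifact scales with dose is unknown, so let the reporter series show you.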